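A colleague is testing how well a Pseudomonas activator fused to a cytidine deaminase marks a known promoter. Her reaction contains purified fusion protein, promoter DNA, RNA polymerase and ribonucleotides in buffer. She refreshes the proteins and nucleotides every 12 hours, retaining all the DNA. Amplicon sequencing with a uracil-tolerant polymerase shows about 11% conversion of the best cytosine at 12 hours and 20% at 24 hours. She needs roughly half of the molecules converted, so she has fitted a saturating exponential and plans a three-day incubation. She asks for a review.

A hasty review would tell her to stop at 24 hours, leaving her with less than half the conversion she needs. That advice belongs to growing bacteria that express such fusions. In those cultures, editing can crest after about a day and then drop across promoters, probably because cells with costly mutations are outgrown.

Her reaction consists of purified components in buffer. Nothing reproduces, and all the DNA stays in the tube, so unconverted molecules cannot overtake converted ones. The ordinary accumulation model is appropriate.

Using f = 1 − exp(−kt), the 24-hour reading gives k = −ln(0.80)/24, or about 0.0093 per hour. This predicts about 11% at 12 hours, in agreement with her earlier reading. Half conversion takes ln(2)/k, or about 75 hours, and 72 hours should give about 49%.

She should go ahead with the three-day incubation, refreshing the reagents as planned, and sequence an aliquot at the end. Lost enzyme activity or inaccessible DNA could make the curve flatten sooner, but neither would make it fall.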